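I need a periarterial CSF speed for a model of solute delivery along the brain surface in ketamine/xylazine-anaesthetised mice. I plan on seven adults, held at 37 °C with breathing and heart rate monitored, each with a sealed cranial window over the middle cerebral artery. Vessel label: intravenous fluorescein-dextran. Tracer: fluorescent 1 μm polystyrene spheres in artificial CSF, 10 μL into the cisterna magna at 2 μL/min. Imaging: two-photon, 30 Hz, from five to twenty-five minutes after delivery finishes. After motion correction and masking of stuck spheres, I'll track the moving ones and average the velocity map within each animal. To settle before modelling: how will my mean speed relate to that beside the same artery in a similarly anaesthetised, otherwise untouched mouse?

The infusion is large for a mouse. Ten microlitres is roughly a quarter of the CSF volume, and 2 μL/min is several times the natural production rate or more, so intracranial pressure will rise while the pump runs, probably by a few mmHg. Could that be what moves the spheres?

To inflate the measured speed, the excess pressure would have to persist through much of the recording. However, the mouse CSF space stores little extra fluid, and drainage increases as pressure rises, so much of the added volume is cleared during delivery. The remaining pressure decays over a few minutes. Imaging begins five minutes after the pump stops and continues for another twenty, so any tail contributes little to the average. The infusion helps carry spheres towards the artery, but it leaves them no lasting momentum, because viscosity stops undriven flow in such narrow spaces almost instantly.

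What moves them during imaging is the animal's own periarterial flow, pulsing with the heartbeat and running in the same net direction as the blood. The sealed window preserves the closed compartment, and the anaesthetic is common to both the measured mouse and the one being modelled.

The mean should therefore approximate the speed beside the same artery in an otherwise untouched, similarly anaesthetised mouse. Use the average of the seven animal means without an infusion correction, and carry the between-animal spread into the model.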